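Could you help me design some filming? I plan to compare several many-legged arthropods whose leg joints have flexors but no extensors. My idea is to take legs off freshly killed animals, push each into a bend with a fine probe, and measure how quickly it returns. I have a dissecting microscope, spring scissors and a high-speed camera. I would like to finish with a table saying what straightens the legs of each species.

Build the table around single joints cut open at both ends. A detached leg has lost trunk pressure but may still contain hemolymph, so its recoil cannot separate elasticity from trapped fluid. Whole legs spring straight in both a Spirostreptus millipede and the centipede Lithobius forficatus, yet only the centipede's joints do so in isolation.

Kill the animals with ethyl acetate and keep them in 1× PBS. Film comparable bends at every stage, using only a few, because repetition seems to slow that millipede's detached legs.

1. Record the leg on the body, then detached with its basal segment, the coxa, intact. This tells you whether extension needs the trunk.
2. Take off the coxa and record again. In the millipede, this lengthens the return from a fraction of a second to several seconds.
3. Cut through the middle of the segment on each side of your joint, leave both ends open, and bend it. This is the decisive step, so do it in every species, whatever its coxa looks like. With no way to hold pressure, a joint that snaps back is elastic.
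4. For joints that snap back, cut the membrane from the ventral side until only the dorsal hinge remains. Retest to see whether the recoil depends on that membrane.
5. Wherever opening a leg slows it, you may have either released fluid or damaged an elastic muscle or tendon. Make a small vent in a fresh detached leg, clear of joints and muscle attachments, and compare it with an unvented leg bent equally often. If the vented leg is slower, the first thing to try is refilling and sealing it without inflating it.

Enter “elastic” for species whose open joints recoil quickly, “trapped fluid” for those whose speed returns on refilling, and “unresolved” for those that show neither.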